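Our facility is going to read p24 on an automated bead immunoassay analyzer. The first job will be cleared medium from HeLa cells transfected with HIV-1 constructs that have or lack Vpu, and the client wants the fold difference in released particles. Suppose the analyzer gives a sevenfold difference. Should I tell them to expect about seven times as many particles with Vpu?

Report sevenfold as a difference in supernatant antigen, and measure pelletable p24 before giving a particle figure. Like an ELISA, your analyzer detects free capsid protein along with capsid from particles. In this cell system, ELISA differences of about 5–8-fold in medium can be about 20-fold in pellets, possibly because less of the restricted sample's p24 is pelletable, or possibly because of uneven transfection or pellet loss. Results differ between labs, so check the client's own material.

Keep an aliquot of each cleared supernatant and centrifuge equal volumes for three hours at 23,000 g. Run the aliquot, pellet and leftover liquid together in matched buffer. Convert concentrations to amounts and confirm that pellet plus leftover equals input, fixing any mismatch first. Request cell lysates too, so that you can compare total p24 production.

With f defined as pellet p24 over input p24, the pellet ratio is 7 × f(with Vpu) / f(without Vpu). That can fall on either side of seven, so don't promise "at least sevenfold." If the ratios disagree, send the client both, along with recovery.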